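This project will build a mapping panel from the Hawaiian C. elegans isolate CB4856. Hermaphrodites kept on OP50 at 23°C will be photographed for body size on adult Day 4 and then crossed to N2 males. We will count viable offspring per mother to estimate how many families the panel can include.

Day 4 is late for a hermaphrodite to breed, and males alone may yield few offspring. In N2, brief exposure to the hatching blocker FUdR increases progeny from matings at this age, but that gain cannot be assumed in CB4856. We will therefore give half the mothers 25 µM FUdR from 48 to 72 hours after egg preparation, followed by seeded, drug-free plates. Both halves will be handled identically, fed amply and mated singly with Day 1 males on Day 4. We will adopt the treatment only if we need extra offspring and it clearly raises viable counts.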